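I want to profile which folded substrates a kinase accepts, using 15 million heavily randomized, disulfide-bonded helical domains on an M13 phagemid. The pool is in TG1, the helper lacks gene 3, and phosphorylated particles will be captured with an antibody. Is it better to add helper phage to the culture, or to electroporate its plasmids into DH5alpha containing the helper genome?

Your options differ in whether released particles have a way back into the production culture. Given one, constructs that sicken their hosts may reach healthy cells and lower their output too. TG1's F pili offer such a route, which is a possible, unconfirmed reason why superinfecting libraries like yours can give titers several logs under the parent's. Substrates missing from a thin stock would look like sequences the kinase rejects.

Unless you know that this library superinfects well, produce it in the helper-containing DH5alpha, which has no F pili. Purify the pool from TG1 grown without helper, obtain at least 45 million transformants, and grow overnight at 32°C, selecting for both plasmids. Go back to TG1 to titer and to recover captured particles, then purify and electroporate again for each further round.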